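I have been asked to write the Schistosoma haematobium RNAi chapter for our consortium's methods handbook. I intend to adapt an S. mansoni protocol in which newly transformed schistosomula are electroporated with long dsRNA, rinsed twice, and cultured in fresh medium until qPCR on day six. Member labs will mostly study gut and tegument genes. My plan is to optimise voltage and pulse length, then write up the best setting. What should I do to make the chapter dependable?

Settle whether the dsRNA should stay in the culture before you tune the pulse. In newly transformed S. mansoni, electroporation followed by rinsing hardly lowers gut transcripts and only halves tegument ones. Soaking with no pulse removes upwards of three quarters of both, probably through ingestion of the dsRNA. Your draft could therefore teach a whole consortium to mistake easily silenced genes for resistant ones. Findings are not uniform across labs, though, and yours is another species, so base the chapter on a direct comparison.

1. Choose at least one gut and one tegument target, and prepare long dsRNA for each, along with an irrelevant dsRNA of similar length.

2. Split a batch of fresh larvae three ways. Pulse and rinse the first group as drafted. Soak the second without a pulse. Pulse the third and keep it in dsRNA at the soaking concentration. Give every treatment its own irrelevant-dsRNA control.

3. Start the soak from the S. mansoni recipe, with about 400 worms in 1 ml of Basch Medium 169, 5% serum and 30 µg/ml dsRNA for six days. Do not go beyond 90 µg/ml, as more harms S. mansoni without improving silencing.

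4. On day six, record the worms' condition and measure each transcript by qPCR, normalised to a stable reference gene and the matching control.

5. Repeat with at least one independent batch.

6. Write down exactly what happens to the dsRNA after any pulse. Emptying the cuvette into the well also soaks the worms, so success that way cannot be credited to electroporation. Ask users to verify their own targets, and to compare methods afresh for siRNA or older worms.

If soaking gives sufficient knockdown and matches or beats both pulsed groups, make it the handbook's standard method. Spend time on voltage only if the pulse adds something or soaking falls short.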